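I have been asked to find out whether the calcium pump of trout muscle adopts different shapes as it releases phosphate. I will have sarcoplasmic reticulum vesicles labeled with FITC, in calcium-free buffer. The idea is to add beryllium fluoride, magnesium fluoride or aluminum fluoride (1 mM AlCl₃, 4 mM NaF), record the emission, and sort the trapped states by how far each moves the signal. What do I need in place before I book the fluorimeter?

Above all, I need a test of whether the aluminum trace means anything. On FITC-labeled gastric H⁺,K⁺-ATPase, this same mixture produces a steep loss of fluorescence, which likely reflects interference with the measurement. The other two analogs and real phosphorylation shift that enzyme's signal by less than a tenth. Mine is a different pump, so I can't assume it will behave the same way, but sorting by amplitude alone could hand me a state that doesn't exist.

First, I'll prepare native labeled vesicles, denatured labeled vesicles and free FITC. Each gets the working aluminum mixture, with the final pH matched across all three. Dimming in either of the last two counts as interference, since neither contains a functioning pump. I want both, as a steady signal from free dye wouldn't clear dye that is attached to protein in a membrane.

Second, I'll vary the aluminum dose and follow both the native fluorescence and the loss of activity over time. The substrate has to be p-nitrophenyl phosphate, because FITC blocks ATP binding. I'm looking for the two effects to develop at the same doses and at the same pace. Simply finding the pump inhibited won't do, as the labeled gastric enzyme is inhibited almost normally too.

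Third, I'll record beryllium fluoride (1 mM BeSO₄, 4 mM NaF, 1 mM MgCl₂) and magnesium fluoride (5 mM MgCl₂, 10 mM NaF) against true E2P. For that reference I'll start from 5 mM MgCl₂ and 5 mM phosphate, confirming that it phosphorylates the trout pump in my buffer.

Aluminum fluoride joins the comparison only if both controls hold steady and its signal follows inhibition. Otherwise I'll pursue that state structurally. I'm booking the first session for the three-sample test.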